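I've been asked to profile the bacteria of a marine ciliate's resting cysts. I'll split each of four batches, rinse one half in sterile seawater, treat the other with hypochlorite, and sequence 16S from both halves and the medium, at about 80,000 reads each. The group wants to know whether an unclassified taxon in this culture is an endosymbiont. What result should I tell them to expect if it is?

Depth would be most people's first concern, but 80,000 reads is ample even for a taxon at 1%. What bothers me more is that I'd be letting survival stand in for location. That works if the barrier really protects what's behind it, and if the organism isn't also plentiful outside. Otherwise, stripping the exterior can take away most of the signal from something that does live within.

My instinct was to promise that an endosymbiont would hold or increase its share in treated cysts. But in a dinoflagellate, an internal bacterium can go from around a third of reads to less than 5% after bleach. The reason is unsettled: the bleach might reach its DNA, or a numerous extracellular stage might be what gets removed. A cyst wall may protect better than an algal covering, so for my material this is only a suspicion. Still, if I promise enrichment and we see a drop, the group could abandon a real symbiont.

So I'll tell them that an endosymbiont could go either way, and that a surface bacterium should drop as well. If the taxon is enriched in rinsed cysts over the medium but depleted by treatment, I'll give both percentages and write "closely associated, location unresolved". To settle it, I'll order a specific FISH probe and its antisense control, check that probes can enter the cysts, and collect confocal stacks from many of them. An internal bacterium should show signal within the cell in all three orthogonal views.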